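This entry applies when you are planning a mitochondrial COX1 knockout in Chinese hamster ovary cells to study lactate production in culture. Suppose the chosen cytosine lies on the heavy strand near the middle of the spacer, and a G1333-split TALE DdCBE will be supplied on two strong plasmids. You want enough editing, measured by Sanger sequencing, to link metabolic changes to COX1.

Arbitrary assembly can waste a good site. Mouse 3T3 cells favour G1333-C opposite a central cytosine, so put it on the light-strand TALE. If helix geometry underlies that preference, hamster cells should share it; compare both orientations after a week. Strong expression also causes stray edits beyond your Sanger read. In 3T3 cells, T2A linkage plus a 3′K19 hammerhead ribozyme brings these to background, at two- to threefold lower target editing. Adopt that design if whole mitochondrial sequencing shows lower mean and worst-site off-targets. Should editing fall short, express it stably for at least four weeks and resequence.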